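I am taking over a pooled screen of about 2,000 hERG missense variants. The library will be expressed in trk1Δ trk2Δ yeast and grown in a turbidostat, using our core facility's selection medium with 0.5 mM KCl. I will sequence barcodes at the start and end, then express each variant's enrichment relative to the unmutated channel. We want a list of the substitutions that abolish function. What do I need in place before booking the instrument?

A rushed run would give me enrichment scores measured against a reference that cannot grow. Full-length hERG rescues this knockout at 5 and 10 mM KCl but not below 2 mM, so at 0.5 mM, working and dead channels would stall together. Deeper sequencing won't fix that.

Those figures come from limited work on one strain, labs get differing results, and they aren't established for continuous culture. I need my own titration.

I'll pregrow unmutated hERG and empty vector with 100 mM KCl, wash them thoroughly in pure water, and follow separate replicate cultures from 0 to 100 mM, including 5 and 10, in my screening medium. Similar rates at 100 mM will show only that both are healthy. I want the largest repeatable rate gap with the vector still flat.

There, a nonconducting mutant with comparable expression and surface delivery must fail, because an overexpressed membrane protein might let potassium in by other routes.

If that separation holds in the turbidostat, I'll run the library with all three controls barcoded. If no concentration works, I'll check expression and change assays.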